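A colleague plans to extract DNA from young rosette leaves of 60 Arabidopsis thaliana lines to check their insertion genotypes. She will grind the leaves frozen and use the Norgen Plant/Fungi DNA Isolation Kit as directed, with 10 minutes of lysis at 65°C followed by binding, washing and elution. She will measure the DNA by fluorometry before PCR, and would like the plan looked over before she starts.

The effect of lysis temperature on yield from this kit differs between species. In young leaves of four crops, the usual heating step costs DNA. Ten minutes at about 25°C gives roughly three times the heated yield in squash, and about half as much again in melon, watermelon and tomato. If she were extracting any of those, I would ask her to leave the heat block off.

Her plants are Arabidopsis, in which the two temperatures give no detectable difference in yield. She therefore has no extra DNA to expect from changing the incubation, and no reason to spend leaves and columns on a side-by-side comparison. That check is for someone considering a switch with a crop, tissue or kit whose response is unknown.

The rest of the plan suits the job. Grinding frozen limits degradation, and fluorometry will give her the concentrations she needs to set up PCR. She should go ahead as written, including the 65°C lysis.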